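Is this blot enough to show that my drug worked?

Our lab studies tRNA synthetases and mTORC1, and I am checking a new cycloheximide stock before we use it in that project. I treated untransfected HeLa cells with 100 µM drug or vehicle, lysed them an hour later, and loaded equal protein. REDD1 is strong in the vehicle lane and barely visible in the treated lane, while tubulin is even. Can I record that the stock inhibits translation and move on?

Yes. REDD1 turns over quickly, so when its production stops, the existing pool soon disappears. Tubulin is long-lived and should hardly change in an hour. Your blot shows the expected response to an acute translation block.

REDD1 becomes an unsafe guide when cells have spent days under a perturbation, such as knockdown of a tRNA synthetase. Its steady-state level is its synthesis rate divided by its degradation constant, and both can adapt over that period. A normal band can then coexist with a severe loss of global synthesis, so you would need to measure amino acid incorporation before saying that translation was intact.

Your cells were unperturbed until one hour before lysis. They had no prolonged period in which to adapt, and you are reading a clear loss of the protein just after adding a known inhibitor. That is an appropriate use of this marker, and a qualitative stock check needs no metabolic labeling.

Record that the stock depleted REDD1 within an hour, consistent with translation inhibition, and go ahead.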